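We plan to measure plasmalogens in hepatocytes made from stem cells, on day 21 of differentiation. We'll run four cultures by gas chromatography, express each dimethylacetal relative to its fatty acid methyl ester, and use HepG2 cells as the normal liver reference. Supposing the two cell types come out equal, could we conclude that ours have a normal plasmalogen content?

Unequal cell yields needn't trouble you, since your ratio is taken within each sample. I'm less comfortable with letting a cultured line define normal. A line can perform many of its tissue's tasks while falling short in one, and anything equally deficient will then pass as healthy.

HepG2 is your yardstick, and its plasmalogens differ between labs and can be very low. If your stock is a low one, a match would lead you to approve deficient hepatocytes. Equality alone therefore settles little.

Don't substitute the SV40 large T-immortalized human hepatocyte line, IHH. It lacks PEX7, the receptor that imports enzymes bearing peroxisomal targeting signal 2 (PTS2), so its plasmalogens and phytanic acid α-oxidation are both markedly reduced, despite normal catalase import and β-oxidation.

HepG2 is a suitable control for PTS2 import and α-oxidation, but for plasmalogens you need control skin fibroblasts. Put them in the same assay as your hepatocytes and your HepG2 stock, calculate the C16:0 and C18:0 ratios for all three, and compare both liver cultures with the fibroblasts, but check against primary human hepatocytes before calling a lower value deficient, since healthy liver is naturally low in plasmalogens.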